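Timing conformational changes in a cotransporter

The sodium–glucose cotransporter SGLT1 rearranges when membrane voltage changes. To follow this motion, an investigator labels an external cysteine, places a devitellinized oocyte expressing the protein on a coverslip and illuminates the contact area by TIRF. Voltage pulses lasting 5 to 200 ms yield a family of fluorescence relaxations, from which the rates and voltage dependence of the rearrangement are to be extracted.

Fitting these records directly would make the transporter seem too slow and would assign short-pulse responses to voltages the patch never reached. Membrane sealed against glass charges through a high resistance, taking perhaps ten milliseconds or more, while the electrodes report the well-clamped remainder of the cell.

The remedy is to support the membrane on a water-rich polymer layer that conducts ions yet fits inside the evanescent field, about 100 nm deep. Blocking with albumin lowers adhesion without creating much space. Long-chain polyethylenimine forms a suitable support, even though its positive charge suggests a glue.

Cover rigorously cleaned glass with polyethylenimine of molecular weight near 750,000, at approximately 8.6 mg/mL in recording saline. After 30 minutes, wash extensively with saline and lower the peeled oocyte into the filled chamber.

This preparation has little validation for brief pulses. Measure local charging with the voltage dye di-8-ANEPPS, and require it to be several times faster than the fastest relaxation. Rapid components should be confirmed by cut-open voltage-clamp fluorimetry.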